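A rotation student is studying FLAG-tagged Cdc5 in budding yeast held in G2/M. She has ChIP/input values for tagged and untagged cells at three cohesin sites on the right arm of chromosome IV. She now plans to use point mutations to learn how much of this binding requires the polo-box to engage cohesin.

**1. Which allele should she make first?**

She should make W517F/V518A/L530A, which disrupts the peptide-binding cleft and nearly eliminates recruitment. W517F/H641A/K643M also works. Because the first allele cannot support growth, she needs a repressible wild-type copy. She should repress it for about 30 minutes in G1 and keep it off during release into the G2/M arrest.

**2. Why is H641A/K643M insufficient, given that it cripples phosphopeptide binding in vitro?**

It removes the phosphate pincer but spares the cleft. Its retained fraction, (mutant − untagged)/(wild type − untagged), is likely to be around 0.5–0.7, so she would badly underestimate the dependence on docking. The intact cleft and multiple docking sites may sustain binding, although that explanation is untested.

**3. If the cleft mutant loses its signal, has she shown that recruitment needs phosphorylation?**

No, because the substitutions could disturb folding. She should confirm equal protein levels, then change Scc1 serines 183, 194, 195, 219 and 220 together to alanine. Wild-type Cdc5 should disappear from the sites, and she must verify that Scc1 itself stays bound.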